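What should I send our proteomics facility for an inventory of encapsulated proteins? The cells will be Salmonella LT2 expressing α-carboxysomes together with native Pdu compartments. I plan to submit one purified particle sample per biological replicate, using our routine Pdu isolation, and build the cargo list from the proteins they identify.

Send two samples per replicate, one from each compartment's standard purification, with neither protocol modified. Split the cells before lysis, and check both samples for Rubisco and diol dehydratase activity at equal protein. In your system, each purification recovers its own activity and none detectable from the other, despite similar particles and carboxysome shell proteins in both. Your Pdu sample alone could therefore leave real cargo off the list. Separation is imperfect, as some Pdu protein carries through the carboxysome procedure, so list every identification under the preparation it came from.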